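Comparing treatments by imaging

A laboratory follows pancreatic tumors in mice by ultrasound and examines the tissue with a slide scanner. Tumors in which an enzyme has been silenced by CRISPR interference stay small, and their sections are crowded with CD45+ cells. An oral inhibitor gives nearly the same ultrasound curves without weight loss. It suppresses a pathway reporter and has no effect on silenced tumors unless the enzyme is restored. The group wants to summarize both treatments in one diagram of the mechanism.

A diagram drawn now could show leukocytes entering tumors that are actually losing them. Silencing is confined to the cancer cells, whereas an oral compound also reaches marrow and circulating immune cells. It may deplete them while restraining the tumor by a different route, and neither ultrasound nor the reporter, rescue and weight controls would reveal this.

First review the compound's other activities, especially any that harm dividing cells. Stain sections collected around the fifth day of dosing, before sizes diverge greatly, and again later. Compare CD45+ cells per square millimeter with vehicle controls, and confirm by counting cells per milligram. If numbers drop, examine blood, spleen and treated silenced tumors.

Next, repeat the imaging in immunocompetent and Rag2-deficient mice. Divide each intervention's mean volume by that of its control, and test the intervention-by-host interaction on log volumes. A ratio that approaches 1 only in deficient mice indicates a need for adaptive immunity.

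One diagram is justified only if this dependence and the direction of infiltration both agree. Support for reversals is narrow and varies between laboratories, so each compound needs these checks.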